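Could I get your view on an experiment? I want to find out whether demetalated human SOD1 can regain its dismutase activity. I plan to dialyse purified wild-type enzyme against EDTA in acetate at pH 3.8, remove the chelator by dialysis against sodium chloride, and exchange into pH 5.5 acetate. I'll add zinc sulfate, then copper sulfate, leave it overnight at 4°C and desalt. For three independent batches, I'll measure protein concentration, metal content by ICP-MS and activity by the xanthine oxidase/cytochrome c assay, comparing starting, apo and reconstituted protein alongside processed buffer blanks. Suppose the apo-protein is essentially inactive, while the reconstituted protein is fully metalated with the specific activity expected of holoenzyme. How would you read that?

The main alternative to real reactivation is that some holoenzyme survived the acid dialysis. An essentially inactive apo sample argues strongly against that, and ICP-MS will show directly whether the metals left. EDTA can cling to SOD1 and intercept the metals you add back, but the sodium chloride dialysis is there to displace it. Substantial carryover would also be hard to reconcile with full activity.

Added copper could end up free in solution, on the protein surface or in the zinc site, and ICP-MS cannot distinguish these locations. Free copper matters because it can dismute superoxide or interfere with xanthine oxidase, either of which would slow cytochrome c reduction. Desalting should remove it, and the processed blanks test for carryover. Those blanks would miss copper carried through on the protein, but loosely bound metal is unlikely to reproduce both the expected copper and zinc content and the specific activity of holoenzyme. Adding zinc first at pH 5.5 also favours correct site occupancy.

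The less stable apo-protein might partly precipitate or stick to the tubing, leaving you to assay only the survivors. Because you measure protein concentration, that would lower the yield without distorting specific activity, and your question does not require every molecule to be recovered. A large soluble but damaged fraction would lower specific activity, contrary to your supposed result. Nor should you need the copper chaperone to form the structural disulfide, since nothing in the procedure reduces it.

I would read the result as showing that demetalated wild-type human SOD1 regains essentially full dismutase activity in the recovered protein when zinc and copper are restored under these conditions. I am confident that the risk of an artefact is small, and I would go ahead as planned.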